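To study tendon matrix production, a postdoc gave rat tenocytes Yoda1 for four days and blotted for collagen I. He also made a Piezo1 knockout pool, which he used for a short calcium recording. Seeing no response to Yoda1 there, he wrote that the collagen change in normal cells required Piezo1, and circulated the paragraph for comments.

The claim is plausible, since deletion can abolish even four-day effects. Still, minutes of recording cannot exclude other drug actions over days, and findings vary between laboratories. Repeat the collagen experiment at least three times in knockout and scrambled-guide tenocytes, each with its own four-day vehicle. Calculate log(treated/vehicle) in the knockout divided by log(treated/vehicle) in controls, with its uncertainty. Zero indicates complete dependence, and one indicates none. Any additional marker needs its own test. Should collagen still respond, validated null clones can distinguish incomplete editing from off-target action.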